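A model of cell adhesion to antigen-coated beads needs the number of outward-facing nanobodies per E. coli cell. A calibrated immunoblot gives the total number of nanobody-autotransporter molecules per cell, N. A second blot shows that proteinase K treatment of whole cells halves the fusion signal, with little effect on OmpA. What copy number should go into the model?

The natural first answer is N/2. Yet fusion-stressed envelopes can admit protease, nearly halving soluble periplasmic proteins while OmpA barely changes.

Let x be the exposed fraction, and let F and S be treated/mock ratios for the fusion and periplasmic SurA in the same samples. Suppose exposed molecules are all destroyed and internal ones survive like SurA. Then F = (1 − x)S, so the copy number is N(1 − F/S). When both proteins halve, this gives zero.

Equal internal survival is unvalidated. Use this rough estimate only when F is clearly below S, S is reasonably high, and surface staining agrees.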